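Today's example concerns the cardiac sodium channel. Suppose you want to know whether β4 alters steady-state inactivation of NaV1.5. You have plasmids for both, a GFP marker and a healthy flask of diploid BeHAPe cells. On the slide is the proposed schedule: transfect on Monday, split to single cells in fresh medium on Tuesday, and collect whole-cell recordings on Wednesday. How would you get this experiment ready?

An experienced patcher would stop at the words "fresh medium" next to the name BeHAPe. These cells respond to it by blebbing, and they do the same when you pipette them hard to break up clumps. You could arrive on Wednesday to beautifully isolated cells that will not seal. Putting β4 back won't rescue them, since the fault is probably an off-target mutation.

So your schedule really starts more than a week earlier. Let a flask reach confluence in IMDM with ten percent serum, give it seven more days, and save that medium, filtered at 0.22 microns, in the fridge.

On Tuesday, lift with Versene. Wash in the conditioned medium, resuspend in it, and send the cells directly through ten-micron mesh, pipetting as little as you can. Plate them thinly, still in that medium, over several dishes. On Wednesday, each dish gives you roughly thirty minutes once the bath solution goes on.

Remember the medium and the low shear above all. They have the clearest support, though even that is one laboratory's observation, so look at your membranes before you patch.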